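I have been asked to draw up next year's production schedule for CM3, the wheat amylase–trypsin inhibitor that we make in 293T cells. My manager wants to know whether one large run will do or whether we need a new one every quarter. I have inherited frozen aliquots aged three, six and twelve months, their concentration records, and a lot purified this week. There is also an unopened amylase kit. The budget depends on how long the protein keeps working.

I must first establish that this week's lot inhibits α-glucosidase dose-dependently, against matched buffer and a mock purification. That is the best-supported target for human-cell CM3, although the evidence is slim. The kit could make every lot look dead and have me budgeting for needless runs, since this protein, like Pichia-made 0.19, CM1 and CM3, can leave both amylase and trypsin uninhibited even when new. Given a baseline, I will schedule from each age's remaining activity, 100 × IC50(fresh) / IC50(stored). Without one, I will try another α-glucosidase source.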